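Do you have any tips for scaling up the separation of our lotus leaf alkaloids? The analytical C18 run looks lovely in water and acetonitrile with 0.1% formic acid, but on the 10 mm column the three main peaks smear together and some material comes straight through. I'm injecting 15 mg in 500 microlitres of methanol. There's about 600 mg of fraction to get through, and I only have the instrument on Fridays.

The methanol injection is the likeliest problem. Protonated alkaloids elute in fairly weak solvent, so 500 microlitres of methanol carries some straight through and smears the rest. Overloading may contribute, because bases overload C18 early in formic acid.

1. Change the sample solvent. Dissolve the fraction in your starting mobile phase, around 5% to 10% acetonitrile, adding enough formic acid to reach about pH 3. An injection of 1 to 2 mL is fine if the loop allows, because it will focus on the column. Centrifuge or filter it first.

2. Check the method transfer. With the same packing and length, 1 mL/min on a 4.6 mm column becomes 4.7 mL/min, with unchanged gradient times. Equilibrate for ten column volumes and add a two minute initial hold.

3. Find the loading limit. Inject 2, 10 and 20 mg in the new solvent, collecting everything. If all look good, methanol was the cause. If the peaks become triangular and move earlier as the load rises, it is overload. If even 2 mg looks poor, test the column with a standard.

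4. If it overloads, use 0.1% TFA in both solvents. This usually improves retention and capacity for bases, but check the separation analytically first. You will recover TFA salts, which matters for yields and bioassays.

5. Shorten the cycle. Run a shallow gradient across just the three peaks, then wash and re-equilibrate. At 20 mg every 20 minutes, 600 mg takes ten hours, so allow two Fridays plus the trial runs.

If capacity remains poor, try ammonium bicarbonate at pH 9.5 to 10 on a column rated for it, checking solubility and peak order and drying the fractions promptly. Alternatively, a borrowed 21 mm column takes about four times the load.

Before Friday, test solubility and clean up the fraction on a C18 cartridge. Keep the material that came straight through, too, since you can evaporate it and reinject it.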